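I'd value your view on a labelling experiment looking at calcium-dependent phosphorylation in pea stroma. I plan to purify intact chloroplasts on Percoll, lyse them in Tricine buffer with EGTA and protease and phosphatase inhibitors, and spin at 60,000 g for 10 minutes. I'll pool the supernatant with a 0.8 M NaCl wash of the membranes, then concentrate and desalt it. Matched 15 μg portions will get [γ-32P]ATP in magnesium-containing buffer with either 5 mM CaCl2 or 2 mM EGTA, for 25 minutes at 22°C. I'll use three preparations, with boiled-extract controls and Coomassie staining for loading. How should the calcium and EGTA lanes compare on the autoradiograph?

This kind of labelling relies on a clean extract with active kinases, little competing ATP and controllable free calcium. Pea suits it well, since young leaves give good intact chloroplasts with little interference from phenolics. Desalting should remove endogenous nucleotides, the lysis EGTA and any fluoride or phosphate that could tie up calcium. Residual EGTA would have to reach millimolar levels to cancel your 5 mM addition, which is unlikely, and EGTA in the other lane leaves magnesium largely available.

Cytosolic or mitochondrial carryover deserves thought, because a trace of calcium-dependent kinase could label abundant stromal proteins without showing on Coomassie, and boiled controls would not expose it. Percoll purification and washing remove most such material, so it is unlikely to dominate the pattern, although marker blots would be worthwhile before assigning a particular kinase to the stroma. Your salt wash also means that the extract includes peripheral membrane proteins.

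Much stromal phosphorylation comes from calcium-independent enzymes such as plastid casein kinase 2. Their labelling would obscure a calcium response only where bands overlap, for example around the abundant Rubisco large subunit.

I would expect several labelled bands shared by both lanes, with one or a few clearly stronger in calcium and weak or absent in EGTA. Boiled controls should be essentially blank and Coomassie patterns should match. Such a difference would show calcium-dependent phosphorylation in your stromal extract, although 5 mM is far above physiological free calcium, so a buffered micromolar titration would be the natural follow-up.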